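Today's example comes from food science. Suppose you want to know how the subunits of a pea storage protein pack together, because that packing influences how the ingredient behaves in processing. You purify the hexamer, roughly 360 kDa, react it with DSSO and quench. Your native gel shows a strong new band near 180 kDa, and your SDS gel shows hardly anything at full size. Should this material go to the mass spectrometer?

Many of you would throw it away. But a gel shows you what survives the gel. A loosely joined complex can stay assembled after DSSO treatment and separate only as it migrates, perhaps because modified lysines weaken a contact. That explanation is untested, and nobody knows how common the effect is, so you ask the solution.

First, regard any band missing from your untreated lane as provisional.

Second, and this is the step that decides things, perform size-exclusion chromatography on both samples. Use the same column, physiological buffer and similar concentrations, with a resin that distinguishes 360 kDa from 180 and 720. Compare against your untreated protein, because elution depends on shape too. Should even that control dissociate, switch to another solution measurement at your working concentration.

Third, collect. If the peaks coincide, your treated peak is fit to digest, although it may split on a native gel again. If you see larger or smaller species, take only well-separated hexamer. Give up only when you cannot recover enough.

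Fourth, run reducing and nonreducing SDS gels beside untreated controls, so that you do not mistake the seed protein's own disulfides for cross-links. Don't demand that the monomer vanish or that a heavy hexamer band appear. Trimers touching through a small or lysine-free patch may stay unlinked at any dose.

Fifth, where subunits are identical, digest monomer and oligomer bands separately. Links in the reduced monomer lie within one subunit. Assign a link between subunits only when extracted ion intensities show it is absent from the monomer, since searches often miss peptides.

Finally, map your links onto a structure. Most alpha-carbon distances should fall within about 26 Å, and longer ones suggest flexibility, model error or other conformations. Remember that missing links cannot rule out a contact, and matching elution cannot guarantee an unchanged conformation.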